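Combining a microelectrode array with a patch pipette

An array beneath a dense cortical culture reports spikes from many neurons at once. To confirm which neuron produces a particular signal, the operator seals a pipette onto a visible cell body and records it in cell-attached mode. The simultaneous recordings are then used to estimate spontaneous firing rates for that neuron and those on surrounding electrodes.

Start counting spikes on both instruments 10 minutes after the most recent seal or approach, and never before 5. Although the array is passive, the pipette mechanically sets off a calcium wave that can travel hundreds of micrometers and heighten responding neurons' excitability for minutes. Loading it with bath solution does not avert this, and normal input resistance would not exclude it.

For spontaneous rates, the delay is a precaution based on evoked firing. Check it by comparing one-minute bins on nearby electrodes with activity recorded before the pipette descended.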